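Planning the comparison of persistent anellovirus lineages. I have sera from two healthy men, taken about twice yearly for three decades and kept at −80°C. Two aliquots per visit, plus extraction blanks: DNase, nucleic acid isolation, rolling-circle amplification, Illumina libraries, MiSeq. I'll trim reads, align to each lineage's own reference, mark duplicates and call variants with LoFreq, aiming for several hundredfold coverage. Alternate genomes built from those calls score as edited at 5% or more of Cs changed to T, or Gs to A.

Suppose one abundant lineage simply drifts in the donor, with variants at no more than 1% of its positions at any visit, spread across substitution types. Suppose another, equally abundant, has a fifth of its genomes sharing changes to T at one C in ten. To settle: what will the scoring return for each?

The score depends on the fraction of Cs or Gs with a called change. In the drifting lineage, variants at 1% of positions means roughly 1% of Cs, and only some of those go to T. Even with a bias toward transitions, that gives around 1% or less, and likewise for G to A.

In the second lineage, each shared change is at about 20% frequency, or roughly 60 reads at 300-fold coverage, which LoFreq will call easily. The alternate genome incorporates those calls, so it will have 10% of its Cs changed, although a majority consensus would show none.

Could amplification or library preparation supply enough C-to-T changes to push the first lineage over? With roughly 700 Cs in a genome, that would take about 35 called sites. Phi29 proofreads, making roughly one error per 100,000 bases or fewer, and library damage is scattered over individual molecules, mostly well below the roughly 1% frequency callable at this depth. An abundant lineage supplies many templates, so an early error is diluted. An occasional false call is possible, but dozens are implausible, especially in both aliquots.

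The drifting lineage will score as unedited at every visit. The second will score as edited, at about 10% of Cs changed to T (G to A if the reference is the opposite strand), with the supporting variants near 20% frequency in both aliquots.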